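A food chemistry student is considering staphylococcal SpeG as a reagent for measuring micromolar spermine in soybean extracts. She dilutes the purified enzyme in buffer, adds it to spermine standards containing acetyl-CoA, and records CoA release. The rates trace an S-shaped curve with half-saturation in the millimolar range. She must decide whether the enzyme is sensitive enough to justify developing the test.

1. Should she reject SpeG? She should wait. Spermine appears to prime it through an allosteric site, and starting with spermine-free enzyme can produce that S shape and roughly a thousandth of the primed efficiency.

2. What should she change? She should dilute SpeG only in spermine-containing buffer, count the carryover, pre-incubate at each concentration until rates plateau, and trigger the reaction with acetyl-CoA.

3. What should settle her decision? She should compare micromolar responses with and without priming, holding everything else constant, because how much priming alone contributes remains uncertain.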